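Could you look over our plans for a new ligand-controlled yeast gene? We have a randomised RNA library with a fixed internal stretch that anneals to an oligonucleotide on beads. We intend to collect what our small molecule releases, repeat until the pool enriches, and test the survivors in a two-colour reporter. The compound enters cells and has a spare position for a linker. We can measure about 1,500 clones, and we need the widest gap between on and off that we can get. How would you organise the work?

I would add a selection on immobilised ligand and reserve much of your screen for it. Your scheme, Capture-SELEX, finds switches efficiently, but only among RNAs that can anneal to the beads. Any aptamer that uses the fixed stretch in its own fold tends to wash away, even if it would be your best regulator. A column can keep it.

1. Divide the library in two, and never remix the arms.
2. Give one arm about seven capture rounds, with five-minute elutions in roughly 100 µM ligand. Finish after two rounds of clearly rising elution.
3. Give the other about ten column rounds. Preclear on blank resin, bind to ligand resin, wash with twelve column volumes and elute with roughly 500 µM free ligand. Once it enriches, wash harder, and counter-select if nonspecific retention climbs. Freeze every round, since reducing the eluting concentration can cost you good switches.
4. Insert capture rounds five and seven and column rounds six, eight and ten into the reporter's 5′ UTR, shifting these to suit your enrichment curves. Presort for cells that express without ligand.
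5. Assay about 100 clones per pool. Normalise to the constitutive colour, then divide untreated by treated expression.
6. When capture hits start repeating, put your remaining thousand assays into the late column pools, **even if they look inactive**. Columns do not reward switching, so you are hunting rare individuals. Neither a flat median nor a low read count is grounds for rejection.
7. Retransform outliers, and establish dose response and specificity. See whether the column hits anneal to the capture oligonucleotide, which tells you whether capture could have found them.
8. Try different lengths and stabilities of each winner's closing stem, as this can improve regulation severalfold.

Evidence on how often the column supplies the winner is thin, but your goal and capacity justify trying it.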